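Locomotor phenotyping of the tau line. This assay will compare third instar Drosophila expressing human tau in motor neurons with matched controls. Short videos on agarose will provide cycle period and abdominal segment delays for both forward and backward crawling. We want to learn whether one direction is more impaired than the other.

1. Film forward crawling first, while the larva is unencumbered.
2. Knot one dental floss filament around its thorax, initially just denting the cuticle, and film for 1–2 min. This elicits backward runs, whereas even healthy larvae rarely volunteer more than two backward waves together.
3. Pilot this on about ten larvae per genotype, because responsiveness may vary. Require bouts of three waves or more, and a return to their previous crawling after removal.
4. Once both genotypes pass, score induced backward crawling in tied larvae and give each group's responding fraction.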